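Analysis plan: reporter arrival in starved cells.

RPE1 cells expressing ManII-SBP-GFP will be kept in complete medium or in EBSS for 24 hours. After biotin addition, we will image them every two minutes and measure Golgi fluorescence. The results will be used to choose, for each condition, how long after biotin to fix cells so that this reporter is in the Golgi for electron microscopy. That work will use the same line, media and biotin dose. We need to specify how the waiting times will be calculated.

The RUSH arrival curves will be used directly. Trouble arises when a delay in this reporter after a day in EBSS is taken to represent ER export in general, since SLF-released ss-DsRed and endogenous ERGIC-53 have recovered by then. Our endpoint is simply the interval between adding biotin and finding this reporter in the Golgi. Whether any extra time is spent on release or on transport, the fixation must wait just as long, and the microscopy will use identical conditions. No second release system or endogenous cargo is needed.

For each cell, we will subtract background, divide Golgi fluorescence by whole-cell fluorescence, and find the time at which that fraction reaches its plateau. Fed and starved cells will be summarised separately, with the spread across cells and independent cultures. We expect starved cells to need longer and will keep recording until their curves level off.

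Each condition will then be fixed at the earliest time by which most of its cells have reached the plateau.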